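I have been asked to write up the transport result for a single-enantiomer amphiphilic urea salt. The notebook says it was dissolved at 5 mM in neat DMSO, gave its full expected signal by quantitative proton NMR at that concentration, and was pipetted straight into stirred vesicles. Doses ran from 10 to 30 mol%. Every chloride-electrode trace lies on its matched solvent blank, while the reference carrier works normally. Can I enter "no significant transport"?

I would hesitate if these flat traces had come from an aqueous stock. Self-associating amphiphiles can appear inactive when delivered from plain water and still move chloride when delivered from DMSO. The evidence on that is mixed, so anyone with an aqueous negative has to check by running both stocks in their own assay.

This sample, however, was already in neat DMSO, and it met no water or buffer before it reached the vesicles. The retest I would ask for is the experiment in front of me. The full NMR signal also gives me no reason to suspect large aggregates in the stock.

That leaves the ordinary questions, and the notebook answers them. The reference carrier shows that the vesicles and electrode respond, the blanks account for solvent leakage, and the doses go well beyond a low-dose screen.

I will accept the result as it stands. My entry will read, "No significant chloride transport was detected at up to 30 mol% relative to lipid, using a 5 mM stock in DMSO."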